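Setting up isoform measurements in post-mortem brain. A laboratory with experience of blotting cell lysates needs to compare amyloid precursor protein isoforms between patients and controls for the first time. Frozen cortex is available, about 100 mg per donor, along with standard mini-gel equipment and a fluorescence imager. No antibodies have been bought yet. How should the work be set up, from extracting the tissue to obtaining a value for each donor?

I would use fluorescent Western blots of a membrane fraction, with one antibody for total APP and another for the KPI domain of APP751 and APP770. Size alone is unreliable because glycosylation makes the isoforms overlap. The C-terminal rabbit monoclonal Y188 is a good choice for total APP, paired with a KPI antibody from another species if available, or on a parallel blot. Validate both on cells expressing each isoform, and check for APLP2 cross-reactivity, which also affects the popular 22C11.

Match groups for age, sex, region and post-mortem interval, and practise on spare tissue. Using human tissue precautions, homogenise 30 to 40 mg of grey matter in ten volumes of cold Tris-buffered saline with protease inhibitors and EDTA. Clear at 1,000 g for ten minutes, then spin the supernatant at 100,000 g for an hour to separate membranes from secreted APP. Dissolve the pellet in RIPA with inhibitors, clarify, assay by BCA and store single-use aliquots at −80 °C. Without an ultracentrifuge, extract directly in RIPA, accepting that the KPI signal will pool secreted and full-length APP, which size cannot reliably separate.

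Pool a little of every extract and run 2.5 to 30 µg to find the linear range. Heat samples in reducing buffer at 70 °C for ten minutes, and use 7.5% Tris-glycine or 3 to 8% Tris-acetate gels, running until the 100 to 140 kDa region is well spread. Wet transfer to low-fluorescence PVDF overnight at 30 V in the cold. Image a total protein stain, block, and probe overnight, starting at the suppliers' dilutions.

Use the pool to decide which bands to measure. In cortex, anti-KPI can detect an extra band near 100 kDa of uncertain identity, possibly immature APP or APLP2. If your antibody and fraction show it, record it separately and box only the upper KPI signal. Check that this aligns with the upper Y188 signal, or with the upper band from an sAPPα-specific antibody if you also blot the soluble fraction.

Run each donor blind on two or three gels, with balanced groups and the pool on each. Divide background-subtracted signal by total protein, then by the pool's value, and average to one value per donor. Report KPI, total APP and their ratio, which is a relative index. Measure GFAP and a neuronal marker too, since gliosis and neuron loss shift the ratio. To distinguish APP751 from APP770, add junction-specific RT-qPCR.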